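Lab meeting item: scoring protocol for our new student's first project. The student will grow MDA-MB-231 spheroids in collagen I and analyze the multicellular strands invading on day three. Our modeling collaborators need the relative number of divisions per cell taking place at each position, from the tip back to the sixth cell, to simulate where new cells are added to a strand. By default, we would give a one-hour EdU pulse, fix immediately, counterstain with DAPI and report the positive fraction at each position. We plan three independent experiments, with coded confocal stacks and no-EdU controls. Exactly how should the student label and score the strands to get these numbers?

The model needs divisions per cell per unit time at each position, whereas a one-hour EdU pulse measures the fraction of cells in S phase there. Coded stacks and no-EdU controls deal with scoring bias and background, and a molecule as small as EdU should readily reach strands in collagen. The remaining question is whether S-phase occupancy tracks where cells divide.

That would require similar S-phase durations across positions and little rearrangement between replication and mitosis. Neither is safe to assume. G2 lasts several hours, and MDA-MB-231 cells in invading strands move past one another and exchange leaders over hours. A cell could replicate its DNA in third position and divide at the tip, or the reverse. If movement depends on cell-cycle stage, the EdU profile could be reproducible and still put new cells in the wrong place. Evidence for that dependence is mixed across labs. A chase would allow further rearrangement. Counting fixed mitotic figures would locate divisions better, but these are rare, and confinement can prolong mitosis and inflate the count.

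Divisions should therefore be observed directly. The student should use cells stably expressing fluorescent H2B and collect confocal stacks about every ten minutes for 24 hours spanning day three. In coded movies, nuclei are ranked from the tip in every frame, and each division is assigned to the mother's position immediately before anaphase. The rate at each position is its number of divisions divided by the total cell-hours observed there. The six rates are then normalized to the pooled rate, with uncertainty calculated across the three experiments.

Assuming roughly one division per 35 cell-hours, 75 strands in total would give about 50 events per position and a counting error near 14%, enough to resolve twofold differences. Invasion and cell number should be compared with unimaged gels to check for phototoxicity.

The default EdU protocol carries a substantial risk of misplacing cell addition, so the collaborators should receive these live division rates instead.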